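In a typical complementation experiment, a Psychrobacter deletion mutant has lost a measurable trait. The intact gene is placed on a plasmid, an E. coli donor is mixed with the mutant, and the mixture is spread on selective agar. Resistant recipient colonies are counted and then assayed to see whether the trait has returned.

Each colony requires both arrival and maintenance, so expected colonies equal recipients × transfer probability × maintenance probability. If the last factor is zero, better mating achieves nothing. That can happen with pBBR1MCS-2 in Psychrobacter despite its broad-host-range label, and adding a native plasmid's replication module can restore maintenance.

It follows that, without an already validated vector, you should start with a native-replicon shuttle. Because findings differ among laboratories, and plain pBBR1MCS-2 complements in at least one strain, compare both empty in your mutant. Confirm intact plasmid and retention without selection before inserting the gene.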